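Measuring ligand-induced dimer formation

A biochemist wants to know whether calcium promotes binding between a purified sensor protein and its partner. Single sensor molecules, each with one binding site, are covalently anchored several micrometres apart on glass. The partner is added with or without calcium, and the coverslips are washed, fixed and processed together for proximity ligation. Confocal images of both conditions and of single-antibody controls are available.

Spot counts can miss a response when a stimulus gathers proteins into clusters, as with STIM1 and Orai1 in cells, where spots may grow without multiplying. Findings there vary between laboratories and need checking against local controls. Here, the sensors are anchored far apart and cannot gather, so ordinary counting is appropriate.

Subtract background, set one threshold from the single-antibody controls, and count spots in equal-sized fields. Divide by field area, then compare spot density with and without calcium across independent preparations made at the same sensor density.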